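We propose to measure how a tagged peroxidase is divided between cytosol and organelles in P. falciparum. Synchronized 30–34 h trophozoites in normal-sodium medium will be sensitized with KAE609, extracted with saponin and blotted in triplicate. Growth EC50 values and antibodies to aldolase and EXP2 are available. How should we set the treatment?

Both available guides to dosing, growth inhibition and aldolase loss, measure something other than your target. An input sufficient for one response can fall short for another, which then appears absent. Pressure gradients that quiet short lymph vessel segments rarely affect healthy long ones, probably because the flow there is too weak. Here, underdosing could strand cytosolic peroxidase in the pellet and inflate its organellar share.

For reasons unknown, a cytosolic enzyme can partly remain at 100 nM despite complete aldolase loss, yet clear at 1 µM. Please specify vehicle, 100 nM and 1 µM for 2 h, followed directly by 0.05% saponin from a lot validated for drug-dependent aldolase release. Residual aldolase should prompt checks of stage and saponin first. Use the 1 µM peroxidase/EXP2 ratio relative to vehicle, adding doses if retention is still declining.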